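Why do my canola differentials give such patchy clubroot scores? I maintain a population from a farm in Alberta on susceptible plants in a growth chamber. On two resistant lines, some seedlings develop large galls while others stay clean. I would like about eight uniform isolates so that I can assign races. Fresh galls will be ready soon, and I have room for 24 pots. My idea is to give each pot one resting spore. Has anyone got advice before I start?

Give each pot the contents of one infected host cell instead. Lone spores fail so often that you might get only a few isolates. A cell holds thousands of spores and usually establishes infection. Surprisingly, the resulting isolate is usually nearly pure, probably because one genotype dominates each cell.

Harvest mature, undecayed galls after about five weeks at 20°C, saving some for DNA. Gently shake chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Pick sharply outlined, spore-filled cells without leaks or internal boundaries. Pass each through fresh water drops until no loose spores remain. Vortex it gently with small beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings in one pot, and wait five weeks.

The evidence comes from one laboratory, and occasional isolates stay mixed, so sequence the parent and every isolate to at least 40×. Accept those with about 1% or fewer mixed SNP calls. Test all that pass, since one gall can contain several races.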